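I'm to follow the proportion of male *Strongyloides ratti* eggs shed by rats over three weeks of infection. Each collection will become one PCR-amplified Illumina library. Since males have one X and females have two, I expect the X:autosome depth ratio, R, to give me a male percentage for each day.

Ordinarily I'd plot 2(1 − R), but that could invent males. This species' all-female infective larvae come out near 0.7 in such libraries. I can't borrow that number, since it reflects a lone dataset, isn't consistent between labs and may not apply to eggs.

I'll run eggs independently confirmed as female through my protocol to get their ratio, b. A value near 1 lets me keep the ordinary formula. With a lower one, I'll try plotting 2(1 − R/b), assuming the same bias and DNA yield in eggs of either sex.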